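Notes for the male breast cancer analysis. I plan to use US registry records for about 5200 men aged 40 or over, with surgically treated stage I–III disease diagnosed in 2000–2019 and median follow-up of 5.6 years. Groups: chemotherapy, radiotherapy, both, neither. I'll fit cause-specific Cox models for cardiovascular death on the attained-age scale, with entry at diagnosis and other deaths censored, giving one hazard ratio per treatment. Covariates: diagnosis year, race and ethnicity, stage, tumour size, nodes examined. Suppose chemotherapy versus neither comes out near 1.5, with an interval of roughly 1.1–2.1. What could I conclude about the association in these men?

Your ratio compares recorded cardiovascular death rates among men still alive at the same age. If the true ratio varies with age, 1.5 becomes an average weighted towards the ages at which deaths occur. That remains a useful summary unless there is a strong reversal, which nothing here suggests. Schoenfeld residuals would reveal a large departure, and modest drift wouldn't change the reading.

Could you see 1.5 with no treatment effect? Baseline cardiac health is unmeasured, but fitter men are usually the ones offered chemotherapy, which would tend to lower the ratio. Cancer deaths miscoded as cardiovascular could raise it, since treated men have worse disease. However, you adjust for stage and size, and the remaining miscoding would have to supply about a third of that group's cardiovascular deaths to explain it all. Some contribution is possible, but that much seems unlikely.

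You can conclude that men recorded as receiving chemotherapy without radiotherapy had about a 50% higher adjusted cardiovascular death rate than men receiving neither, with the data compatible with roughly 10% to 110% higher. Report it as an average association over the observed ages and follow-up. It is consistent with cardiotoxicity, though it doesn't establish causation or a 50% rise in cumulative risk.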